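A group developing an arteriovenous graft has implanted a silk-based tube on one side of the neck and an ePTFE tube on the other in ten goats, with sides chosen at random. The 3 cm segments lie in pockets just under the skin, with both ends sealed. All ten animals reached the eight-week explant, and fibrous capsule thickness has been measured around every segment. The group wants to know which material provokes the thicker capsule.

Each thickness reflects the material, the goat's own tendency to scar, and local variation. For goat i, write the silk value as Sᵢ = μ + δ + gᵢ + eᵢ and the ePTFE value as Eᵢ = μ + gᵢ + fᵢ. Then Sᵢ − Eᵢ = δ + eᵢ − fᵢ. The scarring tendency g disappears, leaving the material effect δ and noise.

Could having two implants itself harm animals and remove them from the sample? It can when both carry carotid blood into the jugulars. Either material may then narrow its outflow vein over about a month, and with both veins affected, brain edema can follow. Such work is better done with a single graft per goat. Findings on this are limited and conflicting, so confirm it through vein scans and necropsy if you progress to working shunts.

These sealed tubes sit under the skin and have no venous anastomosis to narrow. Proceed with the ordinary paired test: t = mean difference/(SD of differences/√10), on nine degrees of freedom.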